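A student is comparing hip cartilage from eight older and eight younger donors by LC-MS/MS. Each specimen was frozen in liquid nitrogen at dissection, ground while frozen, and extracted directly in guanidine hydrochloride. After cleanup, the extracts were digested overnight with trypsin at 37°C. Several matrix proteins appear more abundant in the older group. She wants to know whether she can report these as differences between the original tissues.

**1. When does an overnight digestion change the proteins that cartilage cells contain?**

It does so when collagenase releases living chondrocytes, which respond to isolation by making some proteins and degrading others. If isolated cells are wanted but need not survive, the remedy is to fix the tissue beforehand in 0.1% paraformaldehyde for 2 hours at 4°C. Speed and translation inhibitors leave signaling and degradation active.

**2. Could that response have occurred during her overnight step?**

It could not. Her specimens went from the frozen state straight into a denaturant, so the trypsin acted on extracted protein with no living cells present. Fixation would have nothing to prevent, and its crosslinks could make the matrix harder to extract.

**3. How should she proceed?**

She should keep her preparation and run the ordinary analysis. That means normalizing the log2 intensities, comparing the age groups with unpaired tests, and applying the Benjamini-Hochberg correction. After routine checks for batch effects, she can report the significant results as differences in extractable protein between the tissues.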